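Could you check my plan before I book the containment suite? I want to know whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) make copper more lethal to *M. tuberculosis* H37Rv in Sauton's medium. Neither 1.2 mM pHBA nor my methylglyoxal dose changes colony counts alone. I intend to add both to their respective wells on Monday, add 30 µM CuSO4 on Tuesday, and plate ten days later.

Move the methylglyoxal to Tuesday. It increases killing when it arrives with copper, but Monday's addition would probably leave more survivors than copper alone. Keep pHBA on Monday, because it sensitizes with a 24-hour lead and appears protective when added simultaneously.

1. On Monday, dispense 200 µL of washed, declumped cells per well at an OD580 of 0.08, and dose the pHBA wells.
2. On Tuesday, add copper, giving the methylglyoxal wells their freshly diluted aldehyde at the same time. Use several copper concentrations around 30 µM, since the partially lethal dose drifts between runs.
3. Carry untreated, copper-only and aldehyde-only wells for each schedule, with equal time in Sauton's.
4. After ten days at 37°C, plate from undiluted through 10⁻⁶.

For each schedule and copper dose, calculate I = log10(combination / aldehyde only) − log10(copper only / untreated). A negative value that recurs in independent experiments shows sensitization. The protective effects are poorly quantified, so add the opposite schedules if you want to know their size in your hands.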